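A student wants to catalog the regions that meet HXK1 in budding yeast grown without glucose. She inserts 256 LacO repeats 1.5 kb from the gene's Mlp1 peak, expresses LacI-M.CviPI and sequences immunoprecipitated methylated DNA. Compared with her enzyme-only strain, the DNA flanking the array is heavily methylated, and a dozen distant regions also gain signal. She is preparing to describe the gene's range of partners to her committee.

**1. The usual reading is that good local labeling validates the experiment, so the gene has few partners. What is wrong with this?**

Local labeling shows that the enzyme works, but does not establish long-range sensitivity. Arrays within roughly 3 kb of a pore anchor recover several-fold to over tenfold fewer distant contacts than arrays 6–9 kb away, probably because a short tether limits movement. Her count may reflect placement.

**2. What should she do next?**

She should reinsert the array 7–9 kb from the peak, checking both sides for any closer Mlp1 site. After two hours of weak induction, she should again compare nucleosome-depleted regions with the control, requiring log2 fold change above 0.7 and adjusted P below 0.05. Hits beyond 30 kb or on other chromosomes are distant partners.

**3. How should she interpret the repeat?**

A much longer list with similar local labeling would support a placement effect. The best spacing is uncertain and insertion context may matter, so she should present both counts with their anchor distances.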